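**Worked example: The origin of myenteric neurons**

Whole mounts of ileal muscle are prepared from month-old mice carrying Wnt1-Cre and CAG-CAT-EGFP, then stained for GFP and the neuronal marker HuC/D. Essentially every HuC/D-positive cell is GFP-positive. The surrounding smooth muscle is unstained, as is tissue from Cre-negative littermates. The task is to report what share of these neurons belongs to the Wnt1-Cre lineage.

Reporter choice becomes a concern when a conclusion depends on unlabelled cells. This same transgene can leave postnatal olfactory receptor neurons negative among positive neighbours with Wnt1-Cre or P0-Cre, even though ROSA26-lacZ with P0-Cre identifies a subset. Interpreting such an absence calls for another reporter, with proof of recombination at the driver's stage and expression in those cells at the age examined.

Here, essentially all the neurons are labelled. The reporter has evidently recombined and stayed active in them, and a second one would have no missing neurons to uncover. No claim is being made about the muscle.

Proceed with ordinary counting. Set the threshold from the Cre-negative tissue, sample fields along the ileum, and divide double-positive cells by all HuC/D-positive cells for each mouse. Because reporter performance is mixed across laboratories, check as you count that labelling is similarly complete in every animal.

Report that virtually all sampled neurons belong to the Wnt1-Cre lineage. As usual, this records past Cre activity, and it agrees with their established neural crest origin.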